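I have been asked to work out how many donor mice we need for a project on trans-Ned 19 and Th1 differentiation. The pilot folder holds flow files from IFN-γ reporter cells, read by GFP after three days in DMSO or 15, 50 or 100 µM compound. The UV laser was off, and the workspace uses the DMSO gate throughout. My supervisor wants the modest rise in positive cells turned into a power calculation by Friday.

My answer depends on the effect size, so I need to know what that rise contains. Trans-Ned 19 is fluorescent and can register in the GFP detector without any UV illumination. Loaded negative cells could be spilling over the DMSO boundary, more at each dose and just as much in every replicate. Sample size scales roughly with the inverse square of the effect, so if half the rise is background, I would need about four times as many mice.

I see no treated GFP-negative cells in the folder. That leaves the pilot unresolved, and I will request a repeat.

The essential addition is non-reporter cells at 0, 15, 50 and 100 µM, stimulated, incubated, washed and acquired exactly like the reporters. I will keep the UV laser and its channels out of use and look for compound signal in every other detector.

Next I will take the 99.5th percentile of each negative sample and use it only for reporters given the same concentration. Those frequencies will supply my effect size and variance. If I quote brightness, I will first subtract the same-dose negative median in linear units, since true positives carry compound too.

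To check myself, I will put the DMSO gate on the treated negatives and call the fraction above it f. If f rises as much as the reporter fraction, there may be no effect to power for. Assuming real positives clear that gate, (observed − f)/(1 − f) should land near my new frequencies.

I cannot borrow a correction, because the evidence comes from a single laboratory and offers none. If our negatives stay put at every dose, the shared gate can stand.

Before committing animals, I want any surviving effect confirmed by ELISA and with BZ194 at about ten times the concentration. I will also follow division and keep the doses separate, because 50 µM slows mouse CD4+ T cell proliferation and 100 µM stops it.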